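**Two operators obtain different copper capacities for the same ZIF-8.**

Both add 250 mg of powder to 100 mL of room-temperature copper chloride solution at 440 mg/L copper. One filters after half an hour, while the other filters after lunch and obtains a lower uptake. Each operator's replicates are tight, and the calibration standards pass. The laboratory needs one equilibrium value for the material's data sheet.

**Likely cause.** Both measurements may be correct. Copper uptake by ZIF-8 can pass through a maximum and then fall, probably because weakly held copper escapes as the framework collapses. Under similar conditions, the final value can be around a fifth to a quarter below the half-hour value. Longer contact therefore need not give more uptake, and having spare sorbent does not rule out release. The mechanism is inferred and reports from different laboratories conflict, so confirm the diagnosis on your own powder.

**What to do.**

1. Have one operator run a replicated series at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, continuing to 6 and 24 hours. Remove the solid immediately at each time. This series matters most, because repeating a single time cannot reveal a peak.
2. Work out q = (C₀ − Cₜ)V/m, where C₀ is 440 mg/L, Cₜ is the measured concentration, V is 0.100 L and m is the original 0.250 g. Complete removal would give 176 mg/g, which is only a ceiling.
3. Inspect concentration against time. A dip followed by a recovery exceeding replicate scatter shows that copper has returned to solution.
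4. Average the late uptakes once several in succession agree within error. Extend the run if they still drift.
5. If uptake falls, set aside any fit to t/q = 1/(kqₑ²) + t/qₑ, where k is the rate constant and qₑ is equilibrium uptake. This pseudo-second-order model cannot describe a decline. A curved plot of t/q against t is a warning.
6. Collect diffraction patterns of unused and exposed powder. Weigh and digest the exposed solid, and close the copper and zinc balances with the filtrate.

**What to report.** Enter the plateau with its test conditions, attributing it to the transformed solid if the phase has changed. List any peak as transient, with its contact time.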